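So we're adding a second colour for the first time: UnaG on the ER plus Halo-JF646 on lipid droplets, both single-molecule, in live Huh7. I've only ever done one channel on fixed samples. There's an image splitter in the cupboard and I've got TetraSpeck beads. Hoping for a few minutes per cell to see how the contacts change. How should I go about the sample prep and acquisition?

I'd record both colours simultaneously through the splitter, since droplets move between sequential exposures. Get each label blinking well alone first, in the final buffer.

1. Check that the splitter has a dichroic around 560 to 640 nm and filters near 525/50 and 700/75.
2. Plate on #1.5 glass and express modestly, since excess label distorts contacts. If droplets are scarce, add 100 µM oleate on BSA overnight.
3. Label with about 50 nM JF646 for 20 minutes, then wash three times over 30 minutes.
4. Image at 37 °C in DMEM without serum or phenol red, with 75 mM HEPES (pH 8) and 2% glucose. Just before imaging, add 0.3 µM fresh bilirubin, protected from light, 560 µg/mL glucose oxidase and 400 µg/mL catalase. Removing oxygen gives more photons per UnaG blink and limits light damage. Skip your fixed-cell STORM buffer.
5. Image TetraSpecks across the field each session and fit a channel transform, aiming for under 20 nm error on separate beads.
6. Use inclined illumination and 10 to 20 ms frames (longer if UnaG is dim), starting near 0.3 kW/cm² at 488 nm and 1 to 2 kW/cm² at 640 nm. Reconstruct 5 to 10 second windows, spaced out to limit damage.

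JF646 blinking is the likeliest snag. If it stays too dense, label less or try photoactivatable PA-JF646. Ordinary low-power imaging also gives useful droplet outlines.

Run single-label controls for bleed-through, plus Halo-negative cells to check for dye in droplets. Low oxygen could alter Huh7 contacts, so compare with normal medium at low power. Stop if the ER vesiculates or freezes.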